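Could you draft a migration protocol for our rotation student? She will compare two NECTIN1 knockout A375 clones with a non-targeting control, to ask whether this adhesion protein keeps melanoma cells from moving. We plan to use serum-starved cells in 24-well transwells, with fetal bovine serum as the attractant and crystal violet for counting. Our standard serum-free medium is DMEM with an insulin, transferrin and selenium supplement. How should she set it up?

Have her seed densely and let the cells settle on the membrane before they meet any attractant. Control A375 cells that are sparse, or placed over serum straight after dissociation, migrate about as much as NECTIN1 knockouts, so she could miss a real effect. The probable reason is that those controls lack adherens junctions, which need contact between neighbours.

1. Prepare DMEM without serum, and omit your usual supplement. Starvation induces junctions in control A375 cells, but insulin and IGF1 both suppress their formation.

2. Dissociate and count all three lines. Put 40,000 cells into each 6.5 mm insert with 8 µm pores. Don't economise here, because a tenth of that number loses most of the difference. Set up replicates and a few spares for every line.

3. Leave the inserts in the incubator for 12 hours, with the unsupplemented medium above and below the membrane. Seeding in the evening makes this convenient.

4. Process the spares when the 12 hours are up. Confirm that the controls are viable, stain for adherens junctions, and count the cells of each line that have already crossed. She should see junctions in the controls but not in the knockouts.

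5. Move the remaining inserts into wells containing medium with serum, and allow 6 hours for migration.

6. Fix the cells, swab the upper surface, stain with crystal violet and count the underside, sampling every membrane in the same way.

7. Subtract each line's count at transfer from its final count, and compare the absolute numbers. Repeat with independent cultures.

She should expect fewer controls than knockouts to cross. If the counts match and the controls have no junctions, the run has not tested restraint by junctions. In that case, have her check the medium and cell number and run it again before drawing a conclusion.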